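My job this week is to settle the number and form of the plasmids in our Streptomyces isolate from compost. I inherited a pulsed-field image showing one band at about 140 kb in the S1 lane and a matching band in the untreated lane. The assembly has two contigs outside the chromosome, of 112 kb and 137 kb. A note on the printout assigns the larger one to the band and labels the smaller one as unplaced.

I should probe separately for the two contigs, on a blot that includes both lanes and their wells. Matching bands establish only that at least one plasmid is present. A circle could be sitting in the untreated well and running with the visible plasmid after S1.

Assigning the band by length is unsafe, because linear plasmids can assemble short. The 112 kb contig might represent the visible molecule, with the 137 kb contig being a concealed circle.

I will look for replication genes, choose unique probe regions, and rule out cross-hybridization. If that explanation holds, the smaller contig's probe will label the band in each lane. The larger contig's probe will label the well before treatment and the band afterward. Outward PCR and sequencing will test its junction.

Migration without S1 still would not establish linearity, as certain circles do that too. I will therefore digest each candidate at one site distant from its supposed ends, expecting one full-length product if circular and two smaller products if linear. Probes on either side will let me see both. I will give an exact count once the assembly and gel are reconciled.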